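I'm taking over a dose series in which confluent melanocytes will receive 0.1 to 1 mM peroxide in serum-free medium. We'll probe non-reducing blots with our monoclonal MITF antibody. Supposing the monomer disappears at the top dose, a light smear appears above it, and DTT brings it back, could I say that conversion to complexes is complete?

That claim rests on one binding site staying readable as the protein's state changes. Cover the site and the molecule drops out of the count. The receptor Siglec-1 partly evades an antibody simply by holding sugars on its own cell.

Peroxide probably masks MITF through some reversible modification, so I could call a minor product the dominant one. DTT wouldn't expose my mistake, since it both restores detection and splits complexes.

So no: most MITF could still lie at monomer size, undetected. I'll block thiols before lysis and reduce only after separation, giving the excised lane 500 mM DTT for 15 minutes at 65 °C. Then I'll run it across a second gel and blot. Original monomer will fall on the diagonal, and I'll claim a complexed majority only if the spots released from larger species clearly outweigh it.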